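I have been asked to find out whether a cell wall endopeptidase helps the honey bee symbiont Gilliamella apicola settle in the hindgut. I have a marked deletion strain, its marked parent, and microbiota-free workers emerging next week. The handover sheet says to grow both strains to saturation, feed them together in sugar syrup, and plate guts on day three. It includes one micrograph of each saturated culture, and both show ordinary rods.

Those pictures only tell me about cells that have stopped growing. A wall mutant can be deformed while dividing and look normal at saturation, so the sheet might have me feeding it at its sturdiest. I can't count on growth in the bee to reveal a weakness, because the worst stresses may pass before division resumes.

I'll run growth curves and image both strains in both phases, using the inoculum medium. Then I'll feed one group of bees a stationary pair and another an exponential pair, checking shapes in the actual mixes. Time in syrup and viable dose must match, with doses calibrated by plating because odd shapes distort optical density.

For each bee, I'll divide the recovered mutant-to-parent ratio by the plated ratio of its own feed, then compare the logs of these indices between groups. Competing the same mixes in broth will reveal general growth costs.

The evidence for this masking is narrow and comes from mice, so bees may differ. Still, I'll write "contributes little by day three" only if both groups come out near one.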